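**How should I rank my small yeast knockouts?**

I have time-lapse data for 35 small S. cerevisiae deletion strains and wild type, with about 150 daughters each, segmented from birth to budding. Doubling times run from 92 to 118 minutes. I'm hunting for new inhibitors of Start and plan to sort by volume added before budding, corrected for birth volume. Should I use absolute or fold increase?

Use elapsed time instead. Both increases depend on growth rate, so your top "inhibitors" could just be sluggish growers. Equally sized newborns wait about equally long to bud, and slower ones add less meanwhile. That shortfall can also conceal a real delay.

Split the shared birth-size range into ten bins, take mutant minus wild-type median G1 minutes in each, and average. Negative values suggest a missing inhibitor.

This is supported for doublings of 86–124 minutes, but assumes mutations slow cells as nutrients do. Check that your wild type keeps its timing on carbon sources covering your range.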